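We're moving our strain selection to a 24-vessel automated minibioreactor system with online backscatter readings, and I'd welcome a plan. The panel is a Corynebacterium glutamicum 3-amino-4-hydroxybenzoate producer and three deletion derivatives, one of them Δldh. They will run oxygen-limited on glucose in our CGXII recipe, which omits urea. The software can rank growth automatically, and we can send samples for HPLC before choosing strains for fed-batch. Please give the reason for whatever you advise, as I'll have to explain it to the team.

The usual approach is to advance the top of the growth ranking, and its flaw is that it can discard your better producer. In oxygen-limited, urea-free CGXII, Δldh reaches roughly half its parent's biomass, though that gap is uncertain, while making about 1.7 times the titre. Urea improves its growth. The evidence is limited to one strain in a lysine-producing background, so check it in your vessels and for each deletion.

1. Run all four strains with and without urea, in triplicate. Compare doses in further runs, because no best dose is established.
2. Use the same fill volume, agitation, gas flow and pH control throughout. Vessels that all read zero dissolved oxygen can still be receiving different amounts of it.
3. Measure biomass, titre and organic acids at a common time. You can shortlist on product per biomass, but check titre too, since a poor grower can double that ratio without making any more product.
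4. If urea improves a mutant's growth without costing titre, use it for that mutant and the parent in fed-batch. If both gain equally, count it as a general medium improvement. If it does nothing, look for another limit, but keep any slow grower with good titre.
5. In fed-batch, measure titre, glucose consumed and acids again. With urea, expect Δldh to match the parent's early growth and finish about a third higher in titre and yield, with more acetate and temporarily more succinate.

You can tell the team that the growth benefit has been observed, but its cause is unknown. Urea may act as a nitrogen source, but its breakdown also releases CO2. Lactate formation regenerates NAD+, so a redox limit is possible, and a response to urea neither confirms nor excludes it. Urea's own effect on production is also not established, which is why you measure titre in every condition.

You don't need the mechanism to proceed. Select the strain with the best fed-batch titre and yield in the same medium.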